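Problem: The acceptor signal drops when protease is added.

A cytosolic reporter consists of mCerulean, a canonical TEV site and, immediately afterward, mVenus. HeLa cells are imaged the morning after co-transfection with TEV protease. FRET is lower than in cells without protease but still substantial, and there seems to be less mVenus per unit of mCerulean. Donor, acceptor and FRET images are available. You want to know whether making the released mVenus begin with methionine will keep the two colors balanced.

Likely cause: Much of the reporter is probably still intact. A folded domain directly after the site can leave most molecules uncut overnight, probably by obstructing the protease. Methionine at P1′, the residue after the cut, is tolerated in vitro, but here it can slow cleavage roughly tenfold and return FRET almost to the control level. The colors would then balance because hardly any acceptor was released.

Remedy:

1. Measure FRET efficiency E in individual cells, correcting for bleed-through and direct acceptor excitation. Calculate R = E(with protease)/E(without protease). The cleaved fraction is about 1 − R. Count a large residual as uncut reporter unless you can show otherwise.

2. Titrate the protease plasmid. If R keeps falling with dose and varies widely among cells, cleavage has not plateaued. Assuming first-order cleavage, a variant with relative rate f will leave R^f, so a tenfold slowdown turns half uncut into more than nine tenths uncut.

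3. Keep the P1′ glycine and insert a charged spacer of about ten residues, such as one containing a FLAG epitope, between the site and mVenus. This change matters most. It can give almost complete cleavage with several times less protease plasmid while preserving the released acceptor.

4. Compare the old and new reporters at the same subsaturating protease dose, since saturation hides differences.

5. Track the calibrated donor-to-acceptor ratio. A rise from one toward two suggests that released mVenus is being degraded. Evidence that the proteasome is responsible is preliminary, so check whether a proteasome inhibitor prevents the rise.

6. Accept the construct when a modest dose gives R near zero, little scatter and a ratio near one.

Limits: These expectations rest on a narrow range of reporters. The spacer may act through charge, distance or both. Methionine might be tolerated once the spacer is present, but that combination is untested and needs its own titration.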